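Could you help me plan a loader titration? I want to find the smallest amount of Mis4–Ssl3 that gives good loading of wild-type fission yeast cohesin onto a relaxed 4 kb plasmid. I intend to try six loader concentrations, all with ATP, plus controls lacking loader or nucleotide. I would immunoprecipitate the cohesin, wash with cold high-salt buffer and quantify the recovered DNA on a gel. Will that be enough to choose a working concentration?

The band in this assay comes from plasmid that cohesin still encloses after salt has stripped away DNA held only by surface contacts. That signal can mislead when hydrolysis is blocked with ADP·BeF₃, since a gripping intermediate then survives cold washes too, and it takes a further challenge, an hour at 32°C in high salt, to distinguish it. Your titration uses wild-type cohesin with loader and ATP. Cold washes are adequate for detecting that loading, so your design will do the job.

1. Prepare a master mix of cohesin and plasmid so that every tube gets the same amounts. Save a known fraction of the DNA as an input standard.
2. Add your six loader concentrations, using a twofold series as a start. Balance the volumes with loader storage buffer to keep salt and glycerol constant, and set up both controls.
3. Add ATP to everything except the no-nucleotide control. Incubate all tubes for the same time under your normal loading conditions.
4. Stop the reactions in cold high-salt buffer and capture cohesin on equal amounts of antibody beads.
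5. Wash with cold buffer containing 500 mM NaCl, keeping the number and length of washes identical. Finish with a low-salt rinse.
6. Release the DNA with SDS and proteinase K, and run it beside dilutions of the input.
7. Quantify the bands within the imager's linear range. Express recovery as a percentage of input, confirm that the controls are low, and subtract the no-nucleotide background.
8. Repeat the series independently and plot recovery against loader concentration. Extend the range if the curve is still climbing.

Take the lowest concentration that reproducibly reaches the plateau as your working concentration.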